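Electrospray mass spectrometry is meant to list a mixture's components by spraying them as ions and weighing them. In negative-ion mode, heavy water can nearly erase peptides while sparing RNA, probably because extra sodium attaches and scatters each peptide's signal across many peaks. The general point is that a signal depends on what surrounds the target, so a faint reading needn't mean scarcity.

**Exercise**

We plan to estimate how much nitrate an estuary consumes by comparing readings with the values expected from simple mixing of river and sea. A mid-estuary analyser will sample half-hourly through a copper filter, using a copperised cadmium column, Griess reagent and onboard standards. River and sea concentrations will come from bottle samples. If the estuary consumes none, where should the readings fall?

**Solution**

Only one set of samples passes over a material that leaches. When an extra ingredient hampers detection and the references lack it, the difference masquerades as missing target. Copper takes the place of heavy water here, although the chemistry is unrelated. Estuarine thiols and chloride apparently stabilise it as Cu(I), which probably destroys the diazonium intermediate before dye forms. Expect points below the mixing line, suggesting consumption where there is none.

Copper intakes can make this analyser read 20–90% low. The shortfall tends to grow with salinity, so no fixed factor repairs it. Neither clean standards nor Cu(II) spikes expose it, and the column's metallic coating says nothing about dissolved copper upstream. Substitute a 0.45 µm polyethersulfone filter with a plastic holder and guard, and change it regularly. Before calculating consumption, check readings across the tide against simultaneous bottles filled away from the intake.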